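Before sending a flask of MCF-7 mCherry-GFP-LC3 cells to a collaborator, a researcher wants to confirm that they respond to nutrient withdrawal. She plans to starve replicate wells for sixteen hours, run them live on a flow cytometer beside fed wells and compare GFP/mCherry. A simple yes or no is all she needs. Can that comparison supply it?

A hasty verdict of "no response" from a flat ratio would be wrong if both colours had faded together. To see when that matters, let starvation leave a fraction g of the fed green signal G, and a fraction r of the fed red signal R. Then:

starved ratio ÷ fed ratio = (gG/rR) ÷ (G/R) = g/r

When r is close to g, this approaches one however much signal has gone. That can happen in MCF-7 cells at six hours, though not every lab finds it, so a short assay calls for a local check of both colours with and without bafilomycin A1.

Her starvation lasts sixteen hours. By then GFP has fallen much further than mCherry, making g considerably smaller than r. The quotient lies well below one, and most of the response survives division. The portion that cancels does not alter a yes-or-no answer.

She should use the ratio as planned, glance at both channel histograms, and accept a clear decrease across replicates as a yes.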